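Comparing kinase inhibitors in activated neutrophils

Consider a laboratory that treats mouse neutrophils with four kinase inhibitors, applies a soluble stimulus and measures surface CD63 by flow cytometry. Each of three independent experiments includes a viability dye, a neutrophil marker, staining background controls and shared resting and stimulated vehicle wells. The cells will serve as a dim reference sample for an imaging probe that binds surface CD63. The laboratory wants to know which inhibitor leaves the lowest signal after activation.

The probe binds CD63 itself, so the amount of that protein on the cell surface is the quantity of interest. Direct comparison with the shared stimulated control is appropriate, and the existing data are sufficient.

More is required when CD63 stands in for primary granule release. Because other vesicles also deliver it, substantial staining can persist after myeloperoxidase secretion has stopped, to an extent that varies with the pathway blocked. Kinase disruption can also depress resting CD63, making a lower starting point look like a weaker response. A ranking of release therefore calls for a cargo assay and a resting sample for every treatment.

Here, no inference about secretion is being made. CD63 is available to the probe whichever vesicle brought it, and a cell that ends up dim because it started dim is an equally useful reference. The analysis proceeds in the ordinary way.

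1. Gate on single, live neutrophils, applying the same gates throughout an experiment. Set aside any inhibitor that causes appreciable death, since damaged cells admit antibody and stain internally.
2. Confirm that the stimulated vehicle sample is clearly brighter than the resting vehicle sample, which shows that activation worked.
3. Take the median CD63 fluorescence of each sample and subtract the staining background.
4. Within each experiment, calculate the percentage of signal remaining as 100 × (stimulated inhibitor signal / stimulated vehicle signal).
5. Average these percentages across the three experiments and show their spread. Regard inhibitors separated by less than the experimental noise as equivalent.
6. Inspect the histograms, because a low median can conceal a bright subpopulation. Select the inhibitor that gives the lowest, most uniform staining.

The result should be reported as surface CD63 remaining after stimulation. That is exactly the property the reference sample needs, and the laboratory can go on to test its probe with the selected inhibitor.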